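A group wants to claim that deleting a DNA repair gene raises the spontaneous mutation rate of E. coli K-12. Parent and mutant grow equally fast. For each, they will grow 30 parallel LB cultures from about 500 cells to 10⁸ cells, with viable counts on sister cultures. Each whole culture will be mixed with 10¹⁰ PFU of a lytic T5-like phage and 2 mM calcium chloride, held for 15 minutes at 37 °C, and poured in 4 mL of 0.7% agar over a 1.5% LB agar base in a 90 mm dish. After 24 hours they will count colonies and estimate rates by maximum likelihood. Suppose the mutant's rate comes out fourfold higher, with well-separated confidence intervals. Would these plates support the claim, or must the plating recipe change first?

We need each colony to represent a resistant mutant that arose before plating, so let us ask whether sensitive cells could escape. We have 100 phage per cell, but contact takes time. Assuming a 1 mL mixture and a modest adsorption constant of 2 × 10⁻¹⁰ mL per minute, each cell meets about two phage per minute, or 30 during the hold. Around 18 hits on average would leave just one untouched cell in 10⁸. A larger volume or slower adsorption would erode that margin, but the unadsorbed phage go into the overlay too, so stragglers remain under attack and have little chance to divide and mutate.

We might worry that the agar has no added calcium, which T5 needs for efficient infection. With an assumed 25 mL base, the supplement eventually falls to about 0.07 mM, plus whatever the LB and agar supply. That could matter if we needed repeated rounds of infection to form plaques. Here, however, the killing infection begins during the hold at 2 mM, and with phage in such excess we do not depend on their progeny. Diffusion into the base is also slow compared with that first infection.

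Could we lose real mutants instead? Receptor mutants should grow readily in 0.7% agar. Newly arisen ones may still carry receptors and be killed, lowering the estimated rate, but equally fast growing strains should dilute those receptors similarly. That gives us no reason to expect a fourfold difference.

Finally, assuming a resistant fraction of one in a million in the starter, only one inoculum in 2,000 would carry a mutant. Maximum likelihood handles jackpots arising during growth, and the viable counts account for differences in final cell number.

We can be confident that these plates would support a higher spontaneous mutation rate, as measured by phage resistance. The plating recipe can stay as it is.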